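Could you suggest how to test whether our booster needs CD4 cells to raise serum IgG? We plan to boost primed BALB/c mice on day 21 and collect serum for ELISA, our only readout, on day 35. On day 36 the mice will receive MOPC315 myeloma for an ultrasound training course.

The obvious tool is a depleting antibody, which would put a marker-directed treatment and a tumor in the same animal. Antibodies act on cells bearing their target regardless of lineage. MOPC315 reportedly bears CD4, probably explaining why anti-CD4 can slow it and so conceal lost protection. Leftover antibody might well slow your tumors too.

To mislead you, though, that effect must reach your measurement, and your serum will be frozen before any myeloma enters a mouse.

Use ordinary depletion. Give anti-CD4 or isotype from two days before the boost, maintain it until the bleed, and confirm depletion in blood with a noncompeting clone. Include unboosted controls, and compare the gain in titer under each antibody.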